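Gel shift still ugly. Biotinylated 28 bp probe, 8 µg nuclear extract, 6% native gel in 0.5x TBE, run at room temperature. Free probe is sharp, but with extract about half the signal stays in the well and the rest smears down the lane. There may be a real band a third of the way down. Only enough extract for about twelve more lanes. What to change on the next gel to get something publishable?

My best bet is too much protein for the amount of nonspecific competitor, so the probe is caught in aggregates. Drop to 2 to 3 µg extract and preincubate with 1 µg poly(dI-dC) for 10 minutes on ice before adding about 20 fmol probe for 20 minutes at room temperature.

Two other things could contribute. Thawed extract often contains precipitate, so spin it for 10 minutes at full speed at 4°C and use the supernatant. Complexes may also be falling apart in a warm gel, so pre-run for 30 minutes and run at 100 V in the cold room with chilled buffer. Use a 5% gel and flush the wells.

For a 20 µl reaction, I'd use 10 mM Tris pH 7.5, 50 mM KCl, 1 mM DTT, 5% glycerol and 0.05% NP-40. Keep total salt below about 100 mM, counting what the extract brings, and leave out loading dye, which can disturb binding.

Run free probe alongside these four lanes:

1. Use 2 µg extract with 1 µg poly(dI-dC).
2. Use 2 µg extract with 2 µg poly(dI-dC).
3. Use 4 µg extract with 2 µg poly(dI-dC).
4. Repeat lane 3 with a 200-fold excess of unlabeled probe.

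That costs only 12 µg of your roughly 96 µg. If more poly(dI-dC) clears the smear, it was nonspecific binding. If the band vanishes in lane 4, it is worth pursuing. If the wells clear but a smear trails below the band, the complex is dissociating, so shorten the run and try 0.25x TBE. If the wells stay full, try 0.1% NP-40 and 100 mM salt, then make fresh extract if necessary.

For the figure, run probe alone, extract, unlabeled wild type competitor, unlabeled mutant competitor, and antibody with an IgG control if you have a candidate factor. The mutant competitor is what establishes specificity. Aliquot the extract at the next thaw, and you should have enough to run that gel three times.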